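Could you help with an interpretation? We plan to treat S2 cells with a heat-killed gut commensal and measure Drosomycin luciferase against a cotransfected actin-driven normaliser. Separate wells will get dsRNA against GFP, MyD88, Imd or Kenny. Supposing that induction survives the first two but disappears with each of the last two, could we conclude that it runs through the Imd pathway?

Uneven transfection is the usual objection, but your normaliser accounts for that.

The subtler issue is that you would be naming a pathway from what a knockdown destroys. That misleads when the missing protein also serves another pathway, because both losses get charged to one. It can happen with this very reporter: Relish, conventionally an Imd factor, can be needed alongside Dorsal for induction by the Toll ligand Spätzle. Labs disagree about that, so anyone relying on Relish knockdown should check their own cells.

The error requires removing the shared protein, however, and your targets are Imd and Kenny. Both act upstream of Relish, and both are dispensable for the Spätzle response. Silencing such components is the proper test of pathway membership. Run the experiment as designed, and if that pattern appears, conclude that induction requires Imd signalling.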